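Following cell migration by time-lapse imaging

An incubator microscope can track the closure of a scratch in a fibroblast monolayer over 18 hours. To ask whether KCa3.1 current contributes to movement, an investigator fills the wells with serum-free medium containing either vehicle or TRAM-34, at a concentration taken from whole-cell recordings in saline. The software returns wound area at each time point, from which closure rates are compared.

Equal closure rates are informative only if the current was suppressed throughout imaging. Some blockers can be much weaker in medium than in saline, even within minutes and without serum. How widely this occurs is uncertain, so measure it for the drug at hand.

Prepare a series from the recording dose to several tens of times that amount, within solubility limits. Compare drug in fresh saline, in imaging medium incubated for 15 minutes, and in medium recovered from monolayers after 18 hours. Apply each to voltage-clamped cells expressing KCa3.1, alongside drug-free controls, and compute percentage block as 100 × (1 − drug current / control current).

Then image a dose series that includes a concentration still blocking strongly at 18 hours. The original dose may suffice. Slowing should follow block in medium, appear with a second blocker, and be absent at the top dose in cells carrying only related channels. Check cell numbers and viability as well. Without verified block, report unchanged migration as inconclusive, however closely the curves overlap.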